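Will your reporter behave the same way after treatment? Blocking a cell's protein-disposal machinery should make an introduced protein accumulate if that machinery destroys it. Yet long, strong treatment can lower it, because its messenger RNA falls for reasons unknown.

The error can also run upward. Removing gene-activating cofactors can boost production from an introduced gene, and the extra protein possibly masks its weakened attachment to chromosomes. Each experiment unintentionally changes a step on which its readout depends.

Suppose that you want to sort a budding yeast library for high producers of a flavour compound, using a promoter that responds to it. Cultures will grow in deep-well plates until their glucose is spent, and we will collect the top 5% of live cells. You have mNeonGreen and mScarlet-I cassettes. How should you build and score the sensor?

Here too, culture conditions can reach the reporting step and distort the ranking. Glucose exhaustion strongly acidifies a fraction of cells. Despite similar commonly quoted pKa values, mNeonGreen loses brightness, probably because of that acidity, while mScarlet-I keeps it. Green over red would discard good producers that happen to be acidic, and red over green would favour acidic cells. Since emission seems to be affected, and only in some cells, checking RNA or applying one correction factor won't help.

Drive mScarlet-I from the responsive promoter and verify its response to the compound. Exclude doublets and budding cells, then sort on red height divided by forward-scatter height. Bring constitutive controls grown to the same endpoint, so we can confirm that red follows scatter and that the normalised signal has one peak before setting your gate.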